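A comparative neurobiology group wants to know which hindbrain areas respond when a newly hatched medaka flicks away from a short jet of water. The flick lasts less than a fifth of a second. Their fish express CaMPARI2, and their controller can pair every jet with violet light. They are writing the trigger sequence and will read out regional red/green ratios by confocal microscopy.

The sequence can be derived from how red protein forms. Let f(t) be the fraction of indicator that is convertible at time t after the jet. While most protein remains green, N pulses of intensity I, width w and onset d give:

red/green ∝ N × I × w × (mean of f from d to d + w).

Controls whose pulses end at jet onset share N, I and w, but sample resting f. Dividing by their ratio cancels the dose, so extra light cannot replace good timing. Contrast depends on placing the pulse where f is highest.

One might expect that to be during the flick. Yet convertibility keeps climbing after a brief movement ends, plausibly because calcium accumulates and the indicator responds slowly. An onset of 250 ms catches the rise, giving fainter labeling that varies more between animals.

Therefore, set d to 500-750 ms, w to 250 ms and N to about 100. These are zebrafish values, and labs do not all agree, so test onsets from 250 to 1,000 ms in medaka before committing.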